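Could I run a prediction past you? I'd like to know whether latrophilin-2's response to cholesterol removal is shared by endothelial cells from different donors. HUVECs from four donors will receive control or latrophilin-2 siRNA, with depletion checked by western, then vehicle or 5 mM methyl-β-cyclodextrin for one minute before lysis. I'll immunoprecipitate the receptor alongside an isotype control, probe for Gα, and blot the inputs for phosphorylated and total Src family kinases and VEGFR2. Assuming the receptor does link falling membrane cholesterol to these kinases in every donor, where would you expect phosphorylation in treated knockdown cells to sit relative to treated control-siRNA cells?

Cyclodextrin extraction is a method for cultured cells and exposed membranes, and it relies on cholesterol being directly accessible from the medium. A thin HUVEC monolayer meets that requirement well. In serum-free medium, 5 mM should begin removing accessible cholesterol within seconds, and G protein activation and kinase phosphorylation are fast enough to follow within a minute.

One concern is that cholesterol removal disturbs actin and junctions, producing signalling through general structural damage. To change the prediction, that disturbance would have to dominate phosphorylation within sixty seconds. Substantial cytoskeletal remodelling and retraction are mainly concerns with deeper depletion over tens of minutes, so this brief pulse should contribute little. Both siRNA groups also receive the same treatment, so a modest receptor-independent effect would add a shared background without erasing their difference.

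The knockdown comparison relies on cells taking up siRNA and losing enough receptor to limit signalling. HUVECs generally transfect well with siRNA, and the western checks depletion in each donor. Residual receptor could support some response through amplification, but preserving the full response after strong depletion would require a large receptor reserve, which nothing here suggests.

On the stated assumption, treated knockdown cells should show lower activating phosphorylation of Src family kinases and VEGFR2, relative to total protein, than treated control-siRNA cells in all four donors. Control cells should rise above vehicle, while knockdown cells should remain near or somewhat above their own vehicle baseline. The informative comparison is the treatment-induced rise within each donor, using activation sites such as Src Y419 and VEGFR2 Y1175. Its size may vary with donor and knockdown depth, but its reduction after knockdown should be shared.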